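What can an error bar leave out? Ecologists infer how plankton feed by matching their RNA to a reference database. Changing databases can erase an apparent seasonal switch, probably because missing references look like silent genes. Resampling the reads never reveals this.

Lifespan researchers divide a drug's benefit into lower initial mortality and slower aging. A highly significant split can change in another cohort, probably because the fitted parameters trade off while husbandry shifts deaths. Both calculations freeze something that contributes uncertainty.

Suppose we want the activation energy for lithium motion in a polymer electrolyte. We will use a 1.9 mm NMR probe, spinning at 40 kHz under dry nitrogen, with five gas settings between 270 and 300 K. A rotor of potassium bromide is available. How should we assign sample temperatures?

Whichever thermometer we choose becomes our database or cohort, and repeating its readings tests only its steadiness. If it stretches the temperature axis, our barrier comes out too low, however tidy the fit. Unlike a lifespan study, we gain little from a fresh batch. We need another method.

Near room temperature, KBr's bromine relaxation time, T1, and its chemical shift can give temperatures about 10 K apart. T1 can even match the set-point span while overstating the sample's by half. The cause is unknown and laboratories report mixed results, so for our probe this is a suspicion to test.

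Measure both at three or more settings, with our spinning rate and gas flows. Then run neat methanol in a sealed rotor. Compare absolute temperatures and spans separately, and adopt methanol's scale if another method supports its span within 1–2 K.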